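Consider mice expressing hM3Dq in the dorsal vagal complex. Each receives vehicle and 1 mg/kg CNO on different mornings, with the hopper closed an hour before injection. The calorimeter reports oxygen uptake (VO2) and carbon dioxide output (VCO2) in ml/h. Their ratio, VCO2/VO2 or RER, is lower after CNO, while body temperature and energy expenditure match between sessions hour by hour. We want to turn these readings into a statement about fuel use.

Most people would first read the lower RER as increased fat oxidation, and here they would be right, as the gas balance shows.

Neglecting protein, let C and F be the oxygen spent on carbohydrate and fat. Carbohydrate returns one volume of carbon dioxide per volume of oxygen, and fat returns about 0.7. Thus VO2 = C + F and VCO2 = C + 0.7F, giving F = (VO2 − VCO2)/0.3. A milligram of fat needs about 2 ml of oxygen, so:

Fat oxidation (mg/h) = 1.67 × (VO2 − VCO2) = 1.67 × VO2 × (1 − RER).

A falling RER therefore means more fat burned unless VO2 falls enough to offset it. That can happen when intense hM3Dq activation induces a torpor-like state, and one must then seek a lower dose that avoids it. In these mice, temperature and hourly expenditure are unchanged, so VO2 is nearly constant and the existing dose serves.

Apply the formula hourly, sum over the session, and compare each mouse with its own vehicle value.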